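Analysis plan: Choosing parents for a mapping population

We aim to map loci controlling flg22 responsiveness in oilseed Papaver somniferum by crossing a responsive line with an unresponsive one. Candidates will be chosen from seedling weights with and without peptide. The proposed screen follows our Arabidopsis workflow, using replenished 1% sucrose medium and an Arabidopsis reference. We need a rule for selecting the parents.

Parent selection will use weights from sucrose-free medium that is never replenished. The proposed workflow makes most responsive poppies look unresponsive despite a working reference, so we could end up crossing two responders. Both changes are required because their individual effects are unknown.

Each line will be compared with its own water control across independent runs, with responders expected to weigh about a quarter less. We will accept an unresponsive parent only if active peptide also fails to trigger a reactive oxygen burst in a luminol assay of adult leaf discs.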